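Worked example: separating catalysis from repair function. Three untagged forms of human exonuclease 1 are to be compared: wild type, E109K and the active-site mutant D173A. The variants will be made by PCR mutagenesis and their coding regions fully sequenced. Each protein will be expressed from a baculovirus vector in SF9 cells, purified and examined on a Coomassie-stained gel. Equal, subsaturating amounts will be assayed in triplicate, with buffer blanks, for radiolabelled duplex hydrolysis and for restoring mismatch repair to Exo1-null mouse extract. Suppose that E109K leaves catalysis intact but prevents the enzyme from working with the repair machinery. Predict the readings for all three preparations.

The repair assay pairs a human enzyme with mouse partners, so a failure to restore repair could in principle reflect a species mismatch. That would spoil the comparison only if wild-type human Exo1 also failed. Exo1 and its MutS and MutL partners are well conserved among mammals, so it should work, and all three proteins face the same extract, with wild type serving as the positive control. The predictions therefore follow from what each assay requires.

Duplex hydrolysis needs only an enzyme that can bind and cut DNA. Repair also needs that enzyme to be recruited and activated by the mismatch repair machinery. Because the amounts are subsaturating, excess enzyme is unlikely to mask a defect in either task.

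All three preparations should show a main band at the same position on the gel, since single substitutions barely change the mass.

Wild type should hydrolyse the duplex efficiently and raise repair well above the level in extract given buffer alone.

E109K should hydrolyse the duplex at about the wild-type rate, but leave repair at or near the buffer level. That background need not be zero, because some repair occurs without Exo1.

D173A should be near background in both assays, because it lacks a metal-binding aspartate needed for efficient catalysis.

The two mutants thus look alike in repair but differ in hydrolysis, identifying E109K as a separation-of-function variant under the stated supposition.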